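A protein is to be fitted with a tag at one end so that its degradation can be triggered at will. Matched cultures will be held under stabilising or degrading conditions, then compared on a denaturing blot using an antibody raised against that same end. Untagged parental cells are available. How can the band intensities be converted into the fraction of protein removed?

Within the linear range, loading-normalised signal equals amount multiplied by recognition. Thus 1 − (degrading signal / stabilised signal) gives depletion only if the antibody detectably recognises the fusion.

On Plasmodium falciparum blots, tail-directed serum detects native MTRAP protein yet misses its C-terminal fusion to the degradation tag DDtm. How widely this extends is uncertain, but here it would mimic removal.

Therefore, probe parental and stabilised tagged lysates with both your antibody and one against a distant region. Seek a band exclusive to tagged cells, near native apparent mass plus tag mass. Quantify with an antibody that shows it.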